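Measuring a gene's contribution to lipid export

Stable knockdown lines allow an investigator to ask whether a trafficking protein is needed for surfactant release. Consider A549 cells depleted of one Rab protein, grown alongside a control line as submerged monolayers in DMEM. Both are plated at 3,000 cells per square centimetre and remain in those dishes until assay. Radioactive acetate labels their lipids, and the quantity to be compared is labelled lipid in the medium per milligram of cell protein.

Fix the harvest at about seven days after plating, with labelling over the final 48 hours. Control secretion is then near its maximum, leaving room to detect a defect.

Waiting for a mature appearance undermines the comparison. Over subsequent weeks, division slows, lipid accumulates and surfactant protein A rebounds, yet secretion weakens, phosphatidylglycerol synthesis nearly ceases and many cells die. A late difference between lines may therefore reflect survival. Because the peak is imprecisely known and knockdown may alter growth, check both lines at four, seven and ten days.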